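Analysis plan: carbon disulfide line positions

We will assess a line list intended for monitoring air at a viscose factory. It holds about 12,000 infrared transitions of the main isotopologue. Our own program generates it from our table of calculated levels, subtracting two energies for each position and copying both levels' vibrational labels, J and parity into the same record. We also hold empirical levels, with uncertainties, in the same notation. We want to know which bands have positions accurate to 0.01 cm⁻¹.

We will join the two sources directly on quantum numbers. Such a join misleads when a compiled database carries wrong P/Q/R letters on otherwise sound lines, so that the inferred upper J points to another level. Those records must first be identified in their parent list by lower state, position and intensity. Here each position and its labels come from the same two rows of our level table. No branch letter is decoded and no separate compilation intervenes, so there is no relabelling stage.

1. We will select fully assigned empirical levels and index them by vibrational state, J and parity, retaining their uncertainties. Both sets of energies will be expressed in cm⁻¹ above the lowest level.

2. We will attach an empirical upper and lower energy to each transition by those keys. No wavenumber window will be applied, because it would discard the poor predictions that we want to find.

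3. We will calculate each residual as the listed position minus (E′ − E″). The two level uncertainties will be combined in quadrature, with covariance included where available.

4. Transitions lacking either empirical level will be counted separately and described as untested.

5. We will plot absolute residuals against wavenumber on a logarithmic residual axis, distinguishing strong from weak lines. Signed residuals will be plotted against J within each band. A constant offset suggests an error in the band origin, while a smooth trend suggests errors in the rotational terms.

6. For each band, we will report the J range tested, the median residual, the root-mean-square residual and the fraction of lines within 0.01 cm⁻¹. Bands whose reference uncertainties are too large to decide will be marked inconclusive.

Where a calculated position misses the target and the empirical levels are sufficiently precise, the monitoring list will use their difference instead.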